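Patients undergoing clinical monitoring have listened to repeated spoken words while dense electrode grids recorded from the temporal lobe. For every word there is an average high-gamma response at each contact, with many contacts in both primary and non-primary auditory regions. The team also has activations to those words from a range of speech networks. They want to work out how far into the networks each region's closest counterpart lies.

Choose every best layer twice, by regression and by representational similarity analysis (RSA), and compare the metrics' agreement with their separate reliabilities. The need follows from how the recordings arise.

Write a region's responses as Y = SB + noise, where S holds the encoded word features and B mixes them onto contacts. Write a layer as X = [S′, U], where S′ approximates S and U holds features absent from the region. Regression fits Y ≈ XW and can shrink the weights on U, so it mainly rewards a good S′. RSA uses X unweighted, so it also rewards a small U. These criteria can peak at different depths, and neither is established as correct. Since U is identical for every patient, resampling patients cannot reveal the discrepancy.

To locate the first peak, fit cross-validated ridge models from time-averaged activations to each contact. Noise attenuates correlations, so score held-out predictions as r²/(measured reliability × predicted reliability). Take each patient's median best layer per region.

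To locate the second, compute 1 − Pearson's r between patterns for all word pairs, which requires multiple contacts. Select the layer with the highest Spearman correlation to the region's dissimilarities, and score it on held-out words. Estimate the ceiling by correlating each patient's dissimilarities with the others' mean.

Retain networks that outpredict a spectrotemporal filterbank. Because their lengths differ, convert layers to (index − 1)/(number of layers − 1), then average over patients.

Each depth now consists of a common part, a metric-specific part and error. Independent patient halves analyzed with one metric share both systematic parts, whereas different metrics share just the common one. So correlate depths across network-region pairs both ways. Low split-half agreement implies noise. High split-half agreement with much lower between-metric agreement implies metric dependence. The evidence for this gap comes from fMRI, so measure its size in these recordings.

Finally, test regional differences under each metric with paired signed-rank tests across networks, confirming that the ordering vanishes with weights permuted within layers. Plot each network's primary against non-primary depth in side-by-side panels. Label disputed layers by metric and conclude only what both support, possibly the ordering alone. Agreement still does not prove shared computation.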